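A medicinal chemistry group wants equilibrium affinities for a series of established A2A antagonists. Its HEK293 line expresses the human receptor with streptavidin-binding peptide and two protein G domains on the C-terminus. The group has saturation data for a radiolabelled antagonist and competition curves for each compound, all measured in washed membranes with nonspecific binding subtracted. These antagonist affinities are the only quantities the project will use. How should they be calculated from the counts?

The usual approach accepts a tagged receptor on its binding alone, which fails when conclusions depend on signalling. A cAMP response requires both agonist occupancy and Gs activation. This C-terminal cassette weakens A2A agonist potency roughly twentyfold, probably at the coupling step, so signalling work calls for N-terminal placement.

Here, however, the counts arise solely from antagonists occupying the receptor. Gs activation never enters the calculation, and the cassette leaves antagonist affinity intact. The ordinary derivation therefore applies.

At equilibrium, free receptor R and free radioligand L satisfy Kd = [R][L]/[RL]. Total receptor is the sum of its free and bound forms, so specific binding is

B = Bmax[L]/(Kd + [L]).

A competitor I takes up some free receptor, giving

B = Bmax[L]/([L] + Kd(1 + [I]/Ki)).

Setting this to half the binding without competitor yields

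Ki = IC50/(1 + [L]/Kd).

Fit Kd from the saturation data, fit each IC50, and convert it, provided that binding reached equilibrium with little ligand depletion. The group can keep its existing line.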